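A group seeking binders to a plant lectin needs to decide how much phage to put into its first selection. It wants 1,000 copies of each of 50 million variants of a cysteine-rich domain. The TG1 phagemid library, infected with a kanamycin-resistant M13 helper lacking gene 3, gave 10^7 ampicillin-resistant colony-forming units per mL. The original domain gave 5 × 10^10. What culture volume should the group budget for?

A phagemid titer sums the output of cells that share one broth. For helper to infect them, those cells need F pili, which can also admit phagemids released by their neighbors. With a harmless parent, this matters little. In a library, harmful variants could spread and depress the whole culture's output.

The required volume is copies × clones / titer, or five liters here. But concentrating five liters would leave the production failure in place, and would not restore any variants it had eliminated. The term to change is the titer.

If cells produce independently, an equal mixture of parent and library cultures should give about half the parent's yield on superinfection. Much less indicates suppression, though it does not prove reinfection. Closing the suspected route requires producers without pili, and such producers must carry the helper as a plasmid.

Therefore, transform F-negative DH5alpha with helper DNA and make it electrocompetent. Purify plasmids from the TG1 library grown without helper, and electroporate them into those cells. When T transformants sample N equally common clones, each clone is missed with probability exp(−T/N). Keeping 95% thus takes about 150 million transformants.

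Let the cells recover, then grow them overnight in a non-baffled flask at 32°C with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. Spin them out and titer on TG1, since titering requires pili. Look for 10^10 to 10^11 ampicillin-resistant units per mL, with over 1,000-fold fewer kanamycin-resistant units.

At those titers, the selection needs only 0.5 to 5 mL of buffered, blocked supernatant, without PEG precipitation. Copy number is an average, so compare sequences before and after packaging, and assess display separately. After each selection, infect TG1 with the output, purify the plasmids and electroporate the helper-carrying cells again.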